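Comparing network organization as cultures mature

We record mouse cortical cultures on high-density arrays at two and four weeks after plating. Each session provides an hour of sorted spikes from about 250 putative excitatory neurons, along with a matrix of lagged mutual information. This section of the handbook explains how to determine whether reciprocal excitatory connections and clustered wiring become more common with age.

The usual approach turns the highest scores into edges, but these can include many anticorrelated, mostly unconnected pairs, because predicting silence also carries information. Reciprocity and clustering then partly describe false wiring.

1. If timing is precise and delays vary, scan lags in roughly 1 ms bins and use each pair's cross-correlation peak. Otherwise, use the next bin. A mismatched lag can make true synapses negative.
2. Count the lagged source and target states, with 1 meaning firing, and calculate n11·n00 − n10·n01. Keep only positive pairs. This can increase recovery severalfold at equal precision, typically more than subsequent background correction adds.
3. Report the negative fraction among top scores at each age, because a shift could masquerade as rewiring. Do not label those pairs inhibitory.
4. Compare reciprocity and clustering at matched edge density, since both depend on it. Avoid same-bin scores, which inflate both.
5. Check thresholds in simulations resembling each age. The evidence comes from simple model networks, and adding lag scanning to signed scores is untested.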